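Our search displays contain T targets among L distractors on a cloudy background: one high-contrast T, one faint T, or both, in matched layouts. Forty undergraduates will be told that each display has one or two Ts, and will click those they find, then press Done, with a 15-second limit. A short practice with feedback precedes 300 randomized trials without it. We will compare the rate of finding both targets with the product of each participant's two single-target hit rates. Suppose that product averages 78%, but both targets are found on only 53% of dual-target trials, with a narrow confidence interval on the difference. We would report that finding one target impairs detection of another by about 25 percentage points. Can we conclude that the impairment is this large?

Let's start with whether the product is a fair baseline. Shared layouts and fluctuating attention could make the two detections correlated, but if both hit rates were about 88%, both targets would still be found at least 76% of the time under the worst possible correlation. That can't give us 53%. Clicking the first T also uses time, though a second or so out of fifteen would explain the gap only if many discoveries came just before the deadline.

Now think about how a faint T becomes a recorded hit. It has to be looked at, seem enough like a T, and be judged worth clicking. When it is alone, someone who has found nothing knows there must be a target, because you told them so. They keep looking and, if necessary, click their best candidate. When that same T accompanies an obvious one they have already clicked, the guarantee is used up. The same vague impression can now end in Done.

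Could that matter enough? Suppose the strong T is nearly always found, and the faint one is confidently detected 53% of the time in either display. If persistence and best guesses recover just over half of the remaining single-target trials, its hit rate reaches 78%. Blind guessing among many Ls wouldn't manage that, but extra searching and choosing between a couple of suspicious shapes could. Matching layouts and randomizing trials leave this asymmetry intact.

You might count quitting early as part of the impairment, but here the baseline is also raised by a promise that applies only to the first target. False clicks and search times could hint at that contribution, though they wouldn't give a clean correction.

So the shortfall would be real for this task, but you couldn't conclude that detection is impaired by 25 points. Before running it, I'd add target-absent displays, including in practice, and tell participants there may be zero, one or two Ts. Then compare false clicks before and after a first hit to see whether willingness to respond still shifts.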